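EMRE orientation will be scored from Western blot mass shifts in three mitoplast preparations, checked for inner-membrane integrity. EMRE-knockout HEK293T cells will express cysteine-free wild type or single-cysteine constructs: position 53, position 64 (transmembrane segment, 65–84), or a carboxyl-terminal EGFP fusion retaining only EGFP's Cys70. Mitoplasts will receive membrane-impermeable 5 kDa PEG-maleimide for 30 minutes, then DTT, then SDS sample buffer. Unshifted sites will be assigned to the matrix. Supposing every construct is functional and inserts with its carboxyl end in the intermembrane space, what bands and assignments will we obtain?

Let's draw the inner membrane with residues 65–84 crossing it. With the carboxyl end in the intermembrane space, we put position 53 in the matrix and position 64 at the matrix edge of the helix. PEG-maleimide reaches neither in intact mitoplasts. EGFP hangs outside, in the reagent.

Now we ask whether being outside is enough to get labelled. EGFP's Cys70 sits just after the chromophore, inside the folded beta barrel. It reacts poorly even with small thiol reagents, so a 5 kDa polymer will have essentially no access in 30 minutes. Denaturation could expose it, but we add DTT before SDS, so the maleimide is already quenched. We would need a substantial unfolded fraction to see a convincing shift, and EGFP is very stable under these conditions.

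Could packing against MCU similarly hide positions 53 and 64? It could, and 64 may also be shielded by lipid. That cannot change their bands here, because both are already behind the membrane, although it means we need to show that they can react before treating protection as evidence of location.

So we expect no shifted bands in any of the three preparations. Cysteine-free EMRE and the 53 and 64 constructs will run at roughly 10 kDa, and the fusion at roughly 37 kDa. Our rule will assign all three sites to the matrix, which is the correct side for 53 and 64 but wrong for the carboxyl end. We should replace the EGFP reporter with an exposed cysteine at the carboxyl terminus or on a short flexible linker, and label each construct with and without mild detergent. That terminal cysteine should shift in intact mitoplasts by 5 kDa, often more in apparent mass, while an accessible matrix site should shift only with detergent.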